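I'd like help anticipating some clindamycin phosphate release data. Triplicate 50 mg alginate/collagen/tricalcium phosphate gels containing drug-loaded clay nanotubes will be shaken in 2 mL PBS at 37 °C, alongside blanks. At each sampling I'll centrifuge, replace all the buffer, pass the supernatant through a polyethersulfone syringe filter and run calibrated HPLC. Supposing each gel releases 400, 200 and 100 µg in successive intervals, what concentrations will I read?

Each reading is the mass released during that interval divided by the buffer volume. Because all the buffer is replaced, every interval starts almost free of dissolved drug. A 50 mg gel holds roughly 50 µL of liquid, only 2.5% of the bath, so carryover is a few percent at most unless the gel swells greatly.

One possible loss is adsorption to the syringe filter. The smallest sample contains 100 µg, so a 10% underestimate would require the membrane to retain 10 µg. Clindamycin phosphate is a small, highly water-soluble molecule with a net negative charge in PBS, and hydrophilic polyethersulfone has little affinity for such compounds. Losses of roughly a microgram or less are more plausible. Liquid trapped in the housing reduces the volume recovered without changing its concentration. Filter retention would become a concern only in much more dilute samples.

The drug could also hydrolyse to clindamycin, which elutes separately. To matter, about a tenth would have to convert within one interval. That is unlikely over hours to a few days in neutral PBS with no added phosphatase. Binding to the clay or calcium phosphate may slow release, but that is already reflected in the supposed released masses.

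The expected readings are therefore about 200, 100 and 50 µg/mL of clindamycin phosphate in the three successive intervals, before any dilution for HPLC, with no drug peak in the blanks. Multiplying each by 2 mL and summing gives cumulative releases of 400, 600 and 700 µg per gel. No correction for drug remaining from earlier samples is needed, as it would be if only part of the buffer were exchanged.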